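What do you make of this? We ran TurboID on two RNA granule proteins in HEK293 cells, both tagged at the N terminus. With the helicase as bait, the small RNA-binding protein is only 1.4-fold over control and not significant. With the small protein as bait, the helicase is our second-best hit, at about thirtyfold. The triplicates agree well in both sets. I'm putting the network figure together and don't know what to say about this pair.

I'd keep the pair in the figure, as a strong proximity hit detected in one direction. Asymmetry is common with TurboID, and a negative reciprocal doesn't cancel a reproducible thirtyfold enrichment.

My best bet is a difference in abundance. If the helicase is plentiful and has many partners, most of the small protein could sit beside it while only a sliver of the tagged helicase sits beside the small protein. Geometry comes next, since the helicase's N terminus may point away from the partner, or the tag may disrupt binding. The small protein may also accept biotin poorly even at close range, perhaps because it has few exposed lysines. Or it may yield too few peptides to quantify well, or already be heavily labeled in your control, which would flatten the ratio.

Start with its peptide counts and raw intensities, checking for imputed values. High signal in both bait and control suggests background, while one or two weak peptides suggest a detection limit. If other baits enrich it well, it can clearly be labeled and detected. If none do, look at a streptavidin blot with the small protein as bait. A well-expressed fusion that stays faint while labeling its neighbors strongly suggests a poor substrate. Then compare the two proteins' abundance in a HEK293 resource such as OpenCell, and check that the helicase bait recovered its known partners. Also see whether the helicase turns up with unrelated baits, which would make this hit less specific.

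In the figure, draw arrows from bait to prey, scale their width by enrichment, and reserve double arrowheads for reciprocal hits. Note in the legend that enrichment doesn't measure distance or affinity. Mark which nodes were baits so readers can distinguish negative from untested. The text could read, "The helicase was enriched about 30-fold with X as bait, whereas X was not significantly enriched in the reciprocal experiment (1.4-fold)."

You only need more experiments if the pair is central to the paper. In that case, tag the helicase at the C terminus and blot streptavidin pulldowns from both versions for the small protein. An endogenous co-IP with and without RNase would test for an RNA-bridged association, though a transient granule contact may not survive lysis.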